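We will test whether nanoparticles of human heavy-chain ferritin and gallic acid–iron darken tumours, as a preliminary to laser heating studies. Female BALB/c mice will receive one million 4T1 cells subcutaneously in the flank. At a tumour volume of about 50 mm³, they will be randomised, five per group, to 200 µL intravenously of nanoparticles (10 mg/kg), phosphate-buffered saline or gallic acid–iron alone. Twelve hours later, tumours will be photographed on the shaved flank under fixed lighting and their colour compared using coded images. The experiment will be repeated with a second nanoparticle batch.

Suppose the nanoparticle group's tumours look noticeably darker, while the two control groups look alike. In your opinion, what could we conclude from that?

Scabs can darken a tumour photograph, but 50 mm³ tumours are usually unulcerated, and spontaneous scabs would have to appear selectively in one randomised group within twelve hours. That is unlikely, and a surface crust is easy to recognise.

A separate risk is equating colour with particle accumulation. A 20 g mouse receives 200 µg. At a rough uptake of 5% of the dose per gram, a 50 mg tumour holds 0.5 µg, probably too little pigment to show clearly through skin. By comparison, one extra microlitre of blood brings about 150 µg of haemoglobin. Modest bleeding or congestion could therefore outweigh the particles' own colour, although either would still be real darkening caused by the treatment.

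If the second batch agrees, the supported conclusion is that the nanoparticle preparation darkens these tumours at twelve hours, whereas gallic acid–iron alone at the tested dose does not. The photographs do not establish what the pigment is, whether ferritin alone would suffice, or whether laser heating will improve. Blood is the likelier pigment, and histology with a tumour haemoglobin measurement would check that before heating is measured at the intended wavelength.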